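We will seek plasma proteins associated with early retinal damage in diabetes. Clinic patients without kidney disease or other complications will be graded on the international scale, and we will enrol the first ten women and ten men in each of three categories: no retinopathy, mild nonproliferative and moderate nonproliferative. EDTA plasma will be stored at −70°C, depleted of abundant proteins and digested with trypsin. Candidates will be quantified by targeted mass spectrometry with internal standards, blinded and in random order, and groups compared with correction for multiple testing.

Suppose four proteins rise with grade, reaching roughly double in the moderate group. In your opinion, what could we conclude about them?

Retinopathy develops through cumulative exposure to high glucose, so sorting clinic patients by grade also tends to sort them by diabetes duration and glycaemic control. Enrolling the first eligible patients balances neither, and the moderate group may well have had diabetes for years longer than those without retinopathy. Plasma reflects the whole body, with only a tiny contribution from the retina, and prolonged metabolic disease could plausibly produce a graded doubling through changes in the liver, vessels or inflammation. Excluding other complications narrows this possibility without removing it. Blinding, internal standards and multiple-testing correction support the measurements but cannot separate these explanations.

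If the differences are statistically secure, we could conclude that the four proteins are associated with grade in this sample. We could not say whether they reflect retinal damage or simply longer, more severe diabetes. I would match the groups on duration, HbA1c, age and diabetes type, deliberately recruiting long-standing patients with healthy retinas. Adjustment afterwards would help only if durations overlap adequately, which is uncertain with twenty per group.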